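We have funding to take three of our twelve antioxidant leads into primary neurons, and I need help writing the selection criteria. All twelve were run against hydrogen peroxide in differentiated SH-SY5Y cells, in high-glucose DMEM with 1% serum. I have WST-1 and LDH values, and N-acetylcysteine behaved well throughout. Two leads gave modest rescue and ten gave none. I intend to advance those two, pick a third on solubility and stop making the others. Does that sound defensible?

Your shortlist depends on ten negatives that are not yet secure. Protection can be invisible in DMEM with 1% serum and strong in Neurobasal-based medium, even when compound and peroxide arrive together. N-acetylcysteine is effective under both conditions, so its good behaviour does not justify dropping anything. Record the ten as showing no detected protection in this medium at this injury level, and rerun all twelve.

1. Prepare cells with six days of 10 µM retinoic acid.
2. Make the key change on the day before treatment. Feed one set phenol red-free Neurobasal-A with 0.4% antioxidant-free B27, antibiotics and no serum, and the other your current medium. On a tight budget, fund the Neurobasal set.
3. Find peroxide doses for each set, including a pair producing similar damage. Neurobasal cultures may lose around twice as much viability at a shared dose, which gives leads more room to look good.
4. Establish each lead's tolerated range in both media, and again if you change differentiation state.
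5. Cotreat for 24 hours in small concentration steps to catch narrow windows. Use 1 mM N-acetylcysteine and, to check medium sensitivity, 5 µM carnosic acid.
6. Collect both readouts with cell-free interference controls. Express protection as 100 × (lead with peroxide − peroxide alone) / (vehicle − peroxide alone), using each medium's own controls. Report confidence intervals, and claim a medium difference only from a lead-by-medium interaction test.

Advance leads with reproducible rescue on both readouts at nontoxic doses in either medium. If carnosic acid fails in Neurobasal, postpone rejections until you have checked its stock and the injury level.

Your ranking may not change, since the evidence is one laboratory's unexplained finding with one compound. Neurobasal is not known to predict animal efficacy better. Keep samples of the rejected leads, because a compound that fails in both media can still protect primary neurons. Equally, rescue from peroxide does not establish protection against glutamate or oxygen-glucose deprivation.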